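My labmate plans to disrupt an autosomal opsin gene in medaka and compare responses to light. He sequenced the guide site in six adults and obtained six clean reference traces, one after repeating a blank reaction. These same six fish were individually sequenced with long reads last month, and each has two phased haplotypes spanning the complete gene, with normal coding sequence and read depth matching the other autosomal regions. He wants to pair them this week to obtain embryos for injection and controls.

The long reads come from the very fish that will be bred, and they account for both chromosomes across the whole gene. That makes it sound to read these traces as wild type, and he can set up the pairs.

Clean traces mislead when an existing deletion removes a primer site. Only the intact chromosome then amplifies, so a carrier passes as normal and can put mutant offspring among the controls. A reference assembly from some other member of the strain would leave that possibility open. Here each parent has two complete haplotypes at the expected depth, so there is no unseen chromosome to account for. The reaction that worked on repetition was an ordinary PCR failure. Further copy-number assays or test crosses would add nothing.

I recommend the usual procedure.

1. Match the fish to their sample labels, and use these six as the parents.

2. Check the guide, its adjacent recognition motif and the genotyping primers against the haplotypes already in hand, as part of normal reagent design.

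3. Set up the pairs and divide each clutch between injection and sibling controls, recording the parentage.

4. Sequence the target in a sample of injected embryos to confirm cutting, and raise the rest.

5. Cross injected adults to uninjected fish descended from the same six parents, and identify offspring carrying a suitable frameshift.

6. Intercross carriers of the same edit and genotype their progeny. Compare light responses in homozygous mutants and wild-type siblings reared together, scoring them without knowledge of genotype.

The plan is approved as submitted, with no additional screening of the parents.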